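A surface test is meant to show whether a coating inactivates virus, usually by comparing coated with bare steel. During long wet contact, however, bare steel can itself sharply reduce the recovery of some viruses. A working coating then looks useless until inert plastic is tested alongside.

A drug's inactive analogue is meant to show whether inhibition is specific. Yet in serum-free fibroblasts, the analogue CLR03 lowers viability, for unknown reasons, at doses where the active CLR01 does not. Signals fall in both sets of wells, and real inhibition looks weak.

Each control does some of what the treatment does, and that portion vanishes from the comparison.

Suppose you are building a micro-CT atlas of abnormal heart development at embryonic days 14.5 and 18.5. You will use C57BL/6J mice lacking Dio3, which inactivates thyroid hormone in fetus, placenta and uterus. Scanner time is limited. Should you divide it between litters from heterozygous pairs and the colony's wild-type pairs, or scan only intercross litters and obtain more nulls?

Under the second option, every reference heart develops inside the system being disturbed, so any common injury would be scored as normal.

| Role | Surface test | Cell assay | Atlas |
|---|---|---|---|
| Test | Coating | CLR01 | Null fetus |
| Affected control | Bare steel | CLR03 | Wild-type littermate |
| Independent baseline | Plastic | Solvent | Fetus of wild-type parents |

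The atlas would understate the abnormalities. Unlike an analogue's dose, a shared pregnancy cannot be turned down, so you need the additional baseline.

Divide the scanner time. Wild-type fetuses from Dio3 intercrosses can be delayed or have heart defects, possibly because their hormone exposure changes. Breed both crosses concurrently for each age, matching breeders for age and parity. Score hearts blind, keeping nulls, heterozygotes and the two kinds of wild type separate. Compare within litters for the fetal genotype effect, and between wild-type groups for the shared effect, with the dam as replicate. Before labelling an open septum a malformation, check that such openings persist at day 18.5.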